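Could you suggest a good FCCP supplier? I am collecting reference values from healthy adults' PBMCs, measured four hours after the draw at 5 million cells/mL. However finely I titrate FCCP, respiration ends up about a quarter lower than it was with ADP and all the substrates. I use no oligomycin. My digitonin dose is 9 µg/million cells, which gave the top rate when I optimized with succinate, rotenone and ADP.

Check the digitonin before replacing your FCCP. True uncoupled capacity (E) cannot be smaller than the ADP-stimulated rate (P) it just supported. Your optimization has a two-phase response in PBMCs, and its top rate occurs at an excessive dose. Fine FCCP steps and the absence of oligomycin make the other usual explanations unlikely.

Keeping your density and timing, perform one complete run each at 2, 3, 4, 5 and 6 µg/million cells. Allow digitonin roughly 15 minutes with pyruvate and malate. Obtain P with ADP, glutamate and succinate, then E with FCCP. Finish with rotenone and antimycin A, and take that residual off both values.

Reading upward through the doses, expect P to lag while ADP access is incomplete, then the rates to meet, then E to drop, and finally both to drop. Work where they meet and are still high. Support for this pattern is limited to one laboratory, so confirm it with another donor. Then remeasure your reference values, and recalibrate whenever the lot changes.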